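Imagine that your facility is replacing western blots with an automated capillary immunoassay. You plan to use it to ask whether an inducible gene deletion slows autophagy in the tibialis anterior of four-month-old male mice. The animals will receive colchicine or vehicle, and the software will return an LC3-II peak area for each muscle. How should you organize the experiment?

Start with the animals, because an instrument can only measure accumulation that the muscle has produced. Colchicine holds back LC3-II clearance, and in fed mice the marker usually builds up. Yet not every laboratory gets that result. If your controls don't accumulate it, you can collect beautifully precise peaks, find the genotypes alike, and have learned nothing about flux.

Your first experiment, then, uses only fed wild types. Give one intraperitoneal injection a day for two days, either vehicle or colchicine at 0.4 mg/kg. Collect the muscle, and run it with a loading control and a known positive lysate, making sure LC3-II separates from LC3-I.

There are three possible outcomes. If colchicine clearly enlarges the peak, go ahead with fed mice. A knockout that stays flat while wild types respond in the same experiment is then evidence of impaired flux. If the positive lysate gives no peak, repair the assay. And if the assay works but colchicine makes no clear difference, review your dosing, sensitivity and group size. When those hold up, basal flux is unresolved, and the pilot cannot tell you why.

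You will be tempted to give more drug. Don't, because mice can die at 0.6 mg/kg.

Instead, add groups whose food is removed during treatment. You would also do this if induced autophagy were your question. Fasting with colchicine produces marked accumulation, and we know it overcomes a missing response in this muscle in males of four to five months. It also costs the animals considerable weight, so obtain explicit ethical approval, leave water available, watch them closely and set humane endpoints. Keep the fast as brief as you can. Two days can work, while a shorter period needs testing first.

Finally, include both injections for every genotype on every diet. Subtract the mean normalized vehicle peak from the mean normalized colchicine peak. Compare genotypes within a diet, and label whatever comes from fasted mice as induced flux.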